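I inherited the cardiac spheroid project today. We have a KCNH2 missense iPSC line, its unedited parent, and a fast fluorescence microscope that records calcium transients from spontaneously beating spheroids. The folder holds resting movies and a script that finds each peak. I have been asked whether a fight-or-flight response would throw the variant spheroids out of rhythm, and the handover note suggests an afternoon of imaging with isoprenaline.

What would a steady trace tell me after that afternoon? It would say little about nerves. KCNH2 variants can make sympathetic neurons overactive, and isoprenaline bypasses both their firing and whatever they release locally. Mutant tissue can become more regular with the agonist yet irregular when its neurons fire. I need variant neurons attached, so I should ask for twelve weeks.

I'll start each organoid from 250,000 iPSCs in 50 µL of 1 mg/mL collagen, using Neurobasal-A with B27, N2 and ascorbate. For days 0–5, it gets 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT. My calendar also needs 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28).

Once I've confirmed PHOX2B, TH and DBH, I'll join day-40 organoids to four-week spheroids (80% cardiomyocytes, 20% fibroblasts) for six weeks in half neural, half cardiac medium. I want fully parental pairs, fully variant pairs, and variant neurons on parental muscle to see whether the neurons suffice. Perhaps a third won't respond, so I'll make spares and report the failures.

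At the microscope, I'll take a baseline with calcium titrated to half-maximal contraction. Then comes 100 nM atropine, since some neurons will be cholinergic, followed by 30 µM nicotine. The camera must already be running, because the effect can be brief and I need the first 30 seconds. I'll compare the standard deviation of peak intervals against baseline and between pairings, making sure smooth acceleration isn't inflating it.

Separate runs get 1 µM isoprenaline, 1 µM propranolol before nicotine, or 50 µM mexiletine before a second nicotine dose. Failure of propranolol wouldn't clear the neurons. Success with mexiletine wouldn't implicate them, since it also acts on muscle, and that dose is above clinical levels.

The evidence is thin and comes from rings, so I must see propranolol-reversible acceleration in my own controls. I'll also try nicotine on neuron-free variant spheroids, repeat it without mexiletine to check desensitization, and record voltage before claiming afterdepolarizations.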